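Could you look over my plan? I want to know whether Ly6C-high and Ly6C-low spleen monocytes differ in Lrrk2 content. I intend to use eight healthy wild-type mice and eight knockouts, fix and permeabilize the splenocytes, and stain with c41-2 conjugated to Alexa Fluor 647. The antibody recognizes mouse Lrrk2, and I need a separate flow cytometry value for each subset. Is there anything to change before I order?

Change the mice. Wild-type spleen holds too little Lrrk2 for this stain and will look like knockout. WT-Lrrk2 BAC mice (JAX 012466) give a measurable myeloid signal.

First titrate on live CD45-positive, CD11b-positive cells from two or three wild types and knockouts, with BAC spleen as the positive control. Then run BAC mice beside knockouts each time, subtracting the knockout median for each Ly6C subset. Report overexpression, as the native pattern is not assured to match. If you need native amounts, try N241/34 immunoblots of sorted cells. Otherwise, order BAC mice and knockouts.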